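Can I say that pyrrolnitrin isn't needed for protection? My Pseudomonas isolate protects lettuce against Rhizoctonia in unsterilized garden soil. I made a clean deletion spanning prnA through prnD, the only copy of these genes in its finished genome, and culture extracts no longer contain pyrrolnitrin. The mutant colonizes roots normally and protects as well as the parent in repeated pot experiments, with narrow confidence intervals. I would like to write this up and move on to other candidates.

Calling this result inconclusive would be a mistake, and would send you off building mutants you don't need. Your reading is sound.

Unchanged protection can mislead when someone removes only an early biosynthetic gene. Living soil or roots may supply the missing intermediate, and the surviving downstream enzymes may finish the compound even though pure cultures make none. The remedy then is to delete a downstream step in the same background and test whether feeding the intermediate restores production.

Your deletion, however, spans prnA through prnD. It removes all four enzymes, including PrnD, which performs the final step, and your genome has no second copy. Even if an intermediate enters the cell, the pathway that would finish it is gone.

Go ahead and report the difference in protection with its confidence interval, alongside the chemistry and colonization data. State that pyrrolnitrin production by this isolate is not required to protect lettuce in this soil under your conditions. Then turn to your other candidates.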